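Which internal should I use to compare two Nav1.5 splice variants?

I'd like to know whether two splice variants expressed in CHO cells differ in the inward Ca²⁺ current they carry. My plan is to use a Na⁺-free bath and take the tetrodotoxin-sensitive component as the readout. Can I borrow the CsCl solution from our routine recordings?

I'd use 150 mM N-methyl-D-glucamine (NMDG⁺), 4 mM Mg-ATP and 5 mM EGTA at pH 7.3 instead. Nav1.5-expressing cells pass outward Cs⁺ current in Na⁺-free solution. Being tetrodotoxin-sensitive, it lands in your readout and counts against any Ca²⁺ influx. K⁺ shares that fault, whereas NMDG⁺ doesn't permeate.

The evidence for complete masking, and for NMDG⁺ relieving it, comes from mouse ventricular apex at room temperature, so the benefit in CHO cells is an extrapolation. Patch both variants with the NMDG⁺ internal, in one bath free of Na⁺, Cs⁺ and K⁺.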